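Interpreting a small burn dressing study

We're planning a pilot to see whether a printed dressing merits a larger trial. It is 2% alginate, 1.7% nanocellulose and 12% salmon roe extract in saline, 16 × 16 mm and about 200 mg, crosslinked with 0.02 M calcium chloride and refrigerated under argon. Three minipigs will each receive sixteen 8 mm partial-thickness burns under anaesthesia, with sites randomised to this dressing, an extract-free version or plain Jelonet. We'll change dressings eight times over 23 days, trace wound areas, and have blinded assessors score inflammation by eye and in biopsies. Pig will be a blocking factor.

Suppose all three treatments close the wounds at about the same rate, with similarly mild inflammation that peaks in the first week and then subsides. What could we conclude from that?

Alginate, nanocellulose and roe extract can all carry endotoxin, which refrigeration under argon would not remove. To distort your comparison, it would have to inflame the wounds appreciably or cancel a benefit of the extract. Jelonet gives you a reference without those ingredients, and the extract-free dressing produces no more inflammation than it does. Contamination confined to the extract could mask a benefit, but that requires a coincidental balance in both inflammation and closure. Mild inflammation that subsides despite repeated fresh dressings makes this unlikely.

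The more relevant limit is what these wounds can reveal. Area tracing and inflammation scores separate treatments best when healing is slow or inflammation is substantial. Small partial-thickness burns in healthy pigs resurface readily from their edges and surviving hair follicles, leaving little room for improvement. With assessments roughly three days apart, you could miss a gain of a day or two, although marked irritation or delayed healing should show.

You could conclude that both printed dressings appeared well tolerated and supported healing at about the same rate as Jelonet, with no detectable added benefit from the roe extract in this model. That would not establish equivalence or exclude a benefit in deeper or slow-healing wounds. The result would support feasibility, but would not by itself justify a larger efficacy trial of the same design. If you pursue the dressing, the next step should be a small study in wounds where standard care leaves more room to improve.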